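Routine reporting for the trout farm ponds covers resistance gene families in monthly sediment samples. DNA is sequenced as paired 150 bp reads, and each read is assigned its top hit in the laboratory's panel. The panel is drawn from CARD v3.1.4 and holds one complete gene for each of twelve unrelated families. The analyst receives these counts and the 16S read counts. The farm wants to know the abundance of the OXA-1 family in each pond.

1. Use the top-hit counts as they stand. Counts split when a database includes partial duplicates, as the whole of CARD v3.1.4 does with OXA-33 and OXA-140, both shortened copies of OXA-4. This panel has one complete reference per family, so nothing needs tracing or merging.
2. Calculate (gene reads / gene length) / (16S reads / 16S length), counting each read once, to adjust for length and bacterial content.
3. Report the result as OXA-1 family copies per 16S rRNA gene. Assembly is unnecessary because no allele is being claimed.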